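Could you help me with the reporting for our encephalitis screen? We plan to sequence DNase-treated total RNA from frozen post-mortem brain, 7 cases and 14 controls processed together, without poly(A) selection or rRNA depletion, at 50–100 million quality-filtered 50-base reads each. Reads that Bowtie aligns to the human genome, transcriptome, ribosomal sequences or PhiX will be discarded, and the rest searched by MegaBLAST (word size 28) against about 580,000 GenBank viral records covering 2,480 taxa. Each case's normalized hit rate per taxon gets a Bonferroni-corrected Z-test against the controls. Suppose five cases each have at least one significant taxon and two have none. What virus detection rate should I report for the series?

A viral RNA in this brain first waits through the post-mortem interval, exposed to nucleases, then through freezing and thawing. If it survives, it passes through DNase treatment and competes with abundant ribosomal RNA for reads. Active infection should often remain visible, but a cleared or unsampled infection will not, so the two negatives do not exclude viruses.

A human RNA takes the same journey. If its read spans an unrepresented splice junction or carries several mismatches, it can escape Bowtie. MegaBLAST then offers it only viral records, some containing host-derived, repetitive or vector sequence, and 28 matching bases can seed a hit. Even 0.01% leakage would supply 5,000–10,000 such reads per sample. Processing controls together removes shared background, but inflamed brain expresses different transcripts, so these false hits can be truly enriched in cases. Where control counts are near zero, a few reads can also give an enormous Z-score that survives Bonferroni correction.

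No virus detection rate can yet be reported, only that five of seven cases (71%) were screen-positive. Candidate reads should be searched against a comprehensive database including human sequence, checked for coverage across the viral genome, and confirmed by RT-PCR on a fresh extraction. The detection rate is the number confirmed out of seven.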